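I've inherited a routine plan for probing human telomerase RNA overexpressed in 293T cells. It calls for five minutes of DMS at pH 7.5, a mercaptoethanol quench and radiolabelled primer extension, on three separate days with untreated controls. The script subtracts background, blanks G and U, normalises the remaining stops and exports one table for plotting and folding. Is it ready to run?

The bench steps look fine. I'm less happy that data are erased by base letter before anyone sees them. A rule about which bases react describes the standard bases, and cells make variants that sequence identically. Applying the rule automatically hides any variant that breaks it.

In this RNA the candidate is pseudouridine, which appears more prone to DMS reaction than uridine. My table would show nothing at such sites, and someone spotting them on the gel might invent a structural reason.

So the script needs changing first. It will record U and G stops above the untreated lanes across replicates, plot them separately, and mark them missing only for folding. Repeatable U stops may be pseudouridines, but the evidence is slim and not every lab sees the same, so I'll check ours.

I'll give about 30 micrograms of unprobed total RNA 0.17 M CMCT in denaturing buffer near pH 9, for 10 minutes at 37 °C. Then I'll precipitate it and reverse for four hours at 37 °C in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4. Beside a no-CMCT lane, pseudouridines should stand out. Widespread G and U stops would suggest incomplete reversal, and positions with strong natural stops will stay unassigned.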